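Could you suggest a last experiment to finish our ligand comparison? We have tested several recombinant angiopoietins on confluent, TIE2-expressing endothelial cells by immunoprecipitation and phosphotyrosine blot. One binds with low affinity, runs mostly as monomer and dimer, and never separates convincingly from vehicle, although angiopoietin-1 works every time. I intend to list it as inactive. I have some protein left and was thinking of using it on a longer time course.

Spend that protein on imaging the phospho-TIE2 to total TIE2 ratio at cell-cell junctions. A ligand like yours may activate only a few patches there, and every additional lysate would dilute them again. Your angiopoietin-1 lane proves only that you can see a large response.

Give confluent coverslips one hour of treatment, starting your titration at a few hundred ng/mL. Add vehicle, angiopoietin-1 and angiopoietin-2 controls, the last to show recruitment with little activation. Fix them, stain for TIE2, its phosphorylated Tyr992 and nuclei, and hold exposure constant below saturation.

Have a blinded labmate draw several hundred randomly selected junctions per group without the phospho image. Calculate the background-corrected ratio in each, then compare experiment-level values from at least three independent runs.

If your ligand repeatedly beats vehicle, list it as a weak, junction-localized agonist. If it does not and the controls work, write "inactive under the conditions tested." The supporting evidence covers only a few ligands in overexpressing umbilical vein cells, so judge sensitivity from your own vehicle scatter and confirm specificity by knocking down TIE2.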